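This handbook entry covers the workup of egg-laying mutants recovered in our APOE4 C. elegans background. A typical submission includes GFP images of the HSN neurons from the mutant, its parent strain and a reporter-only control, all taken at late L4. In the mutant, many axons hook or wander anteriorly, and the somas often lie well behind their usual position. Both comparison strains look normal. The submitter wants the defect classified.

1. Check age and soma position first. Crooked HSN axons suggest age-related damage when they emerge in adults after normal development. These are already crooked at L4 and have displaced somas, so the ordinary developmental reading applies.
2. Count misrouted axons blind, divide by axons scored, and compare strains by chi-squared test to establish how much the mutation contributes.
3. Measure soma distance from the vulva and nerve cord, because misplacement suggests faulty migration.
4. Record a developmental guidance and positioning defect. Sterilized adult cohorts are unnecessary for that classification.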